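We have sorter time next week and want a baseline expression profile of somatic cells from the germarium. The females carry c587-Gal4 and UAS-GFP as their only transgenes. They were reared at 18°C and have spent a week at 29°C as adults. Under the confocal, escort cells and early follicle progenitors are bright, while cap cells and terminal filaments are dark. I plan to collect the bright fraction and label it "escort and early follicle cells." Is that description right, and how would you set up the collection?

The usual approach is to take the GFP pattern as the list of cells involved, and its flaw appears in RNAi experiments, where c587 can deplete protein in cap cells that never look green. Your flies carry no hairpin, however, so nothing is being silenced. The sorter selects on fluorescence itself, which makes the GFP pattern the right guide to your sample.

Dissociate the ovaries, filter the suspension and add a viability dye. Use identically treated ovaries without GFP to establish autofluorescence, then gate on live, single, clearly bright cells. Take care to exclude doublets, because escort cells wrap around germ cells and can carry them into the tube.

Rerun a small portion to check purity, and collect independent biological replicates with the same gates and handling time. In the expression data, confirm that a somatic marker such as traffic jam is enriched and that vasa is low. Label the sample as enriched for escort and early follicle cells, and record the temperature schedule in your methods.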